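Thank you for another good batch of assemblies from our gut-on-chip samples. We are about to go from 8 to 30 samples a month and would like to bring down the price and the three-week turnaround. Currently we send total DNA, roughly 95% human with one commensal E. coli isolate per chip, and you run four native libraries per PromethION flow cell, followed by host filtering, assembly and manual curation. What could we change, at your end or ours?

The biggest saving is to remove the human DNA at your end, since it takes up about 95% of the sequencing you pay for. We'd suggest these changes:

1. Plate each chip's sample and extract from an overnight culture. Use one colony for a clone's genome, or a plate sweep to retain more diversity. Aim for about 1 µg of long DNA, and keep a glycerol stock.
2. Where regrowth would bias the result, as with variant frequencies or on-chip methylation, use saponin lysis and DNase before extraction instead. Reaching 50% human gives ten times the bacterial yield. Do this fresh, because freezing can expose bacterial DNA to digestion.
3. We could then multiplex more heavily. Each genome needs about 250 to 500 Mb, so all 30 cultured samples would fit on one PromethION flow cell instead of eight. Fortnightly batches of 15, on MinION or washed flow cells, would reduce waiting.
4. We could automate assembly and curate only samples that fail quality checks. For repeat isolates, variant calling against one finished genome is quicker still.

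Booking fixed run dates would also help turnaround. As a first step, send four samples both as total DNA and by your preferred new route, so we can compare assemblies and confirm price and timing before you scale up.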